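An incomplete shutdown can have large effects when abundance or a strong stimulus amplifies the remainder.

A light-controlled RNA editor can work in darkness. Light governs only the delivery of its editing enzyme to the target, and an overproduced, hyperactive enzyme edits some RNA without being delivered.

Mouse cells immortalised with large T protein supposedly lack the damage regulator p53. Yet severe, lasting DNA damage can switch on its target genes, probably because p53 is merely restrained. In both cases, working machinery is still present.

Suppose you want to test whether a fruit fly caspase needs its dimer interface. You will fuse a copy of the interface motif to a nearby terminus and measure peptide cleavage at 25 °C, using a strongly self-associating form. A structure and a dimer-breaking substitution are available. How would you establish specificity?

Borrowing that substitution for a control would again leave nearly complete machinery where its effect can be amplified.

| Case | Restraint | Likely amplifier |
|---|---|---|
| Editor | Darkness | Overproduction |
| p53 | Large T | Sustained damage |
| Tail | One substitution | Tethering beside an intact site |

An inhibitory control would wrongly discredit the block. In caspase-9, a point-mutant tail can inhibit completely, probably by continuing to bind. The fly enzyme needs testing, and its strong self-association might even tighten its grip on the tail.

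Use a scrambled motif with unchanged composition and linker, and with the contact residues displaced. Assay it beside unfused and native-tail enzymes, matching concentration, form, activator and buffer. Specificity requires inhibition by the native tail and normal activity with the scramble.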